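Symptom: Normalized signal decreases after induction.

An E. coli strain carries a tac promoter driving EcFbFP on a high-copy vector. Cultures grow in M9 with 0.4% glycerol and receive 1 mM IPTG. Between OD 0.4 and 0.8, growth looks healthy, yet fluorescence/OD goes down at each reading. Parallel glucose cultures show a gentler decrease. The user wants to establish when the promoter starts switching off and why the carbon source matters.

Likely cause: The promoter may be running steadily. Under heavy expression in minimal medium, EcFbFP and PpFbFP can give this pattern themselves, with glycerol making it worse. Protein breakdown explains part of it. New protein may also stay dark for lack of flavin mononucleotide, though that is unproven.

Main remedy: Change to iLOV and verify it against YFP or GFP before interpreting any trend.

Procedure:

1. Clone iLOV and YFP behind the same tac promoter in the same vector and strain. Run them beside EcFbFP and a nonexpressing control. Aerate well, because YFP requires oxygen, and cover both carbon sources and IPTG levels from 0.01 to 10 mM.
2. Excite the flavin reporters at 450 nm and collect at 495 nm. For each channel, compute c = (fluorescence/OD of sample) − (fluorescence/OD of control). Uncorrected background can obscure the faint iLOV signal.
3. Confirm that ln(OD) is linear in each culture's chosen window, and fit μ. Compare rates for burden, remembering that EcFbFP can drift in cultures that grow normally.
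4. Regress ln(c) on time to get s, then calculate net production per biomass as c(μ + s). A value of s near zero indicates steady state. Near −μ, the signal halves every doubling and net production is nil. Below −μ, existing fluorescence is also being lost.
5. Accept a shutdown only if YFP shows it too.
6. If it does not, sample three times during exponential growth and load equal biomass on a Western blot. Less protein points to breakdown or lower synthesis. Unchanged protein with less fluorescence points to incomplete flavin loading.
7. Continue with a reporter or medium that gives agreement with YFP. EcFbFP can perform well in rich medium.

Cautions: A degradation tag will not cure the drift, and good flavin loading in purified protein does not predict fidelity in cells. Support for this diagnosis is limited to one strain and strong promoter over roughly one doubling, without long pre-induction, so measure the effect in your own cultures.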